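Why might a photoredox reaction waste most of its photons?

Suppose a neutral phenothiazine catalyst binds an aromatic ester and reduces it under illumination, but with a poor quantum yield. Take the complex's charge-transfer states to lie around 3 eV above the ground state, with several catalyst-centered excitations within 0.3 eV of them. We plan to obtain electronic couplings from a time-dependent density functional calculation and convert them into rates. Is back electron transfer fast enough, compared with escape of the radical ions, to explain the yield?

Calculated couplings originate in adiabatic states, which diagonalize the Hamiltonian but blend neutral and charge-transfer (CT) character. Rate theory needs states with localized charge, and fragment charge difference (FCD) constructs them.

Begin with H, the diagonal matrix of energies. Define Δqᵢⱼ as the state or transition density integrated over the donor, minus its integral over the acceptor. Moving one electron changes the charge difference by two units.

Keeping only the ground state and one CT state, the rotation that diagonalizes Δq satisfies tan 2θ = 2Δq₁₂/(Δq₁₁ − Δq₂₂). Applying it to H gives

|V| = ½|ΔE sin 2θ| = |ΔE Δq₁₂|/√[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

A 3 eV gap therefore amplifies any error in Δq₁₂. In a similarly congested donor–buckybowl complex, this expression can exceed the multistate recombination coupling by up to about a hundredfold, while separation couplings move much less. My own view is that omitted mixing with neighboring excitations is responsible.

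To admit those neighbors, extend Δq over the ground state and all low-lying local and CT states. Find its eigenvector matrix U, and sort the columns into neutral and CT blocks by eigenvalues near 0 and ±2. Form H′ = UᵀHU. Charge alone cannot distinguish states within a block, so diagonalize each block of H′ and collect those rotations in W. The interblock elements of WᵀH′W are the couplings, and those joining CT states to the lowest neutral state govern recombination.

Including more states does not guarantee a truer answer, and findings vary among laboratories. Check this complex using two states, the full low-lying set, and that set plus a few more, all from one calculation.

Finally, the escaping fraction is k(escape)/[k(escape) + k(back)], with k(back) proportional to |V|². A hundredfold coupling change becomes ten thousandfold in rate, enough to reverse the diagnosis. If the schemes disagree, start from the multistate rate, report all three yields, and blame back transfer only if it outruns escape throughout.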